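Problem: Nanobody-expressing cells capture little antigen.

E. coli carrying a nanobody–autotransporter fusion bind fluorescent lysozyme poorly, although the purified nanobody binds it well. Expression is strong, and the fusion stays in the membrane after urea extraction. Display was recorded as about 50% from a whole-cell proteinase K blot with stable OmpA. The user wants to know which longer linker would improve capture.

Likely cause: The nanobody may never have reached the surface. An envelope stressed by the fusion can allow about half of the internal cargo to be digested while sparing most OmpA. Urea resistance establishes only barrel insertion.

Check before redesigning: Divide induced cultures into mock and protease portions (100 µg/ml proteinase K, 30 minutes, 37 °C), then add PMSF. Probe both for fusion, OmpA and, most importantly, soluble periplasmic SurA. Express retention as treated/mock, calling it F for the fusion and S for SurA. Also immunostain unpermeabilized cells with displayed and periplasmic controls, and look for elongation.

Action: If F matches S within replicate variation, withdraw the 50% figure and work on export first. If F is clearly smaller, exposure is supported, and linker trials are reasonable, particularly if staining agrees. Negative staining alone may reflect a concealed epitope. The estimate 1 − F/S is rough and unvalidated, as it presumes equal internal losses. If S is low, lower the induction or digest on ice for 60 minutes before quoting a percentage.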